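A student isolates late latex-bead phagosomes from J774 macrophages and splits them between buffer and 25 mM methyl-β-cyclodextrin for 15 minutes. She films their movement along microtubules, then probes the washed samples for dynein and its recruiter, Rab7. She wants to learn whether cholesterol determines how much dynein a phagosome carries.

Compare dynein at equal bead numbers, matched by optical density at 600 nm against bead standards.

**Why not divide by Rab7?** About half the Rab7, like flotillin, is expected to leave while dynein remains, giving a spurious doubling: 1/0.5 = 2.

**Would less movement prove motor loss?** No. Retained dynein becomes less clustered, and transport can fail anyway. She should examine its distribution by immunostaining.

**Can she assume this outcome?** No. Reports conflict, so she should measure each protein per bead at several doses.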